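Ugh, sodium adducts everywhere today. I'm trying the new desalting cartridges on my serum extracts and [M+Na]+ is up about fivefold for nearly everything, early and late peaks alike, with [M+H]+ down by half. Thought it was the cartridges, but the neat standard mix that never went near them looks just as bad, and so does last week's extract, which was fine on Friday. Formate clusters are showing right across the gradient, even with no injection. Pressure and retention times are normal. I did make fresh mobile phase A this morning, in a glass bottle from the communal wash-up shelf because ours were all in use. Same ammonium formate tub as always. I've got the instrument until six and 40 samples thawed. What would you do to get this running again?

The communal bottle is almost certainly the culprit, probably through detergent residue. Clusters without an injection put the sodium in the mobile phase or flow path, and the neat standard gives you no reason to blame the cartridges.

- Cap the samples and keep them at 4 °C. Avoid refreezing if they will run today.
- Make fresh A with LC-MS water in one of your own bottles or clean, solvent-compatible polypropylene. Use fresh measuring ware, and keep any pH electrode out of it.
- Rinse or replace the inlet filter, then purge line A for five to ten minutes with the column disconnected.
- Flush the column to waste with 20 to 30 column volumes at the most aqueous composition your method allows, keeping the buffer in to displace sodium. Meanwhile, wipe the cooled spray shield with water and methanol.
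- Re-equilibrate, then run a blank, the standard mix and last week's extract. Start once the adduct ratios and protonated signals are near Friday's and stable over three injections.

Allow about 90 minutes. If the clusters persist, bypass the column. If they drop, it needs more flushing or swapping. Otherwise, try different water, fresh B and another formate lot.

Run QCs throughout, and reinject anything acquired this morning. If you can't finish by six or run unattended, freeze the finished extracts at −80 °C.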